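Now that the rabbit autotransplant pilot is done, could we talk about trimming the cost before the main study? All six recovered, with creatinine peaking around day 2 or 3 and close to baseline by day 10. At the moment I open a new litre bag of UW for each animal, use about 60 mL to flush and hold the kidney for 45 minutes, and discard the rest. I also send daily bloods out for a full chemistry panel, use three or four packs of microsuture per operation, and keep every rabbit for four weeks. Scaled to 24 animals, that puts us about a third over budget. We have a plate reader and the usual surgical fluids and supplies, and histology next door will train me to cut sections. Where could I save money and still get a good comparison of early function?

I'd start with shorter follow-up and in-house chemistry, since housing and outside panels are probably your largest avoidable costs. Your pilot suggests that ending at day 10 to 14 captures both the peak and recovery, and it at least halves postoperative housing. Keep four weeks only if late fibrosis is an endpoint.

Run creatinine and urea on the plate reader, batching frozen plasma in duplicate with a control on every plate. Choose an enzymatic creatinine kit, which suffers less interference than Jaffe, and check it against any leftover pilot samples. Sample at baseline, daily to day 5, then on days 7 and 10 and at termination, and compare the area under the curve. Keep same-day creatinine and potassium available for welfare decisions.

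Keep the UW, which also preserves continuity with the pilot, but waste less. Ask pharmacy about aseptic aliquoting and storage life, as the bags are sold for single use. You need only about 1.5 litres in total, so even sharing a bag across each week's operations helps considerably. I wouldn't substitute cold saline. In rats it can worsen early function even after brief ischaemia, probably because unbuffered sodium chloride promotes cell swelling while the sodium pumps are failing. This varies between labs and may not hold in rabbits, but extra injury could blur your comparison. If you still need a cheaper fluid, price HTK, or try cold heparinised Ringer's lactate with the kidney on slush. Check creatinine through day 5 in two or three animals against your UW pilot before committing, then use the same fluid in every group.

Microsuture is worth a modest trim. Open packs only as needed and use one for both vessels when the length and needle allow, but replace a blunt needle, because one thrombosed graft wipes out the saving. Take up the histology training if you have time, having them process and embed while you cut and stain. With only 24 grafts, that saving may be small.

Price the housing, assay and UW changes first, as together they may well close the gap. I'd keep all 24 animals unless a power calculation using your pilot variability supports fewer.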